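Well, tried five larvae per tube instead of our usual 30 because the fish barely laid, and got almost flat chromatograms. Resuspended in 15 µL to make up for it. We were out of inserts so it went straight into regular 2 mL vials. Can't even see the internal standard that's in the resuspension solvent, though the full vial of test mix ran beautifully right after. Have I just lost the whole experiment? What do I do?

Probably not. The needle almost certainly drew air, because 15 µL barely wets the bottom of a 2 mL vial. Too few larvae wouldn't explain the missing internal standard, and your test mix shows the instrument works.

Keep those vials capped at −80 °C until you can borrow conical inserts or high-recovery vials. Then rinse each vial's bottom and lower walls with about 100 µL of extraction solvent, transfer, dry, and redissolve in 20 µL. Leave out the internal standard, since it's already there.

First test 20 µL of your spiked resuspension solvent in an insert, flicking out bubbles and injecting 2 to 5 µL. If the standard is missing, lower the needle cautiously. Once it appears, try one sample. Five larvae may be plenty, since even one 4 to 5 dpf zebrafish can give good untargeted coverage on a sensitive instrument. That varies between labs, so check your weaker metabolites against an old 30-larva run.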